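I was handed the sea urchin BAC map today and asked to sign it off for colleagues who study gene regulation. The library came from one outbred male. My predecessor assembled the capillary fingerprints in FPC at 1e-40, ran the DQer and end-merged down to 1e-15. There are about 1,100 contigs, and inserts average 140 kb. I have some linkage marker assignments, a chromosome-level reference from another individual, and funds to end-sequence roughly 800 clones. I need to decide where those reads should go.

My instinct is to spend them on the 1e-15 merges, but that assumes everything earlier is sound. All the DQer does is retry at stricter cutoffs. If unrelated regions share many bands, perhaps through repeats, they can join in the first build and stay joined, still carrying their questionable (Q) clones. Those leftover Qs should set my priorities.

First, I'll compute Q clones divided by total clones for every final contig and sort the list. Anything above roughly 20%, or twice our average, is a candidate, apart from tiny contigs with a single Q. That earns it an inspection, never an automatic split.

Second, I'll add contigs with markers from different linkage groups, placing the Q-rich ones at the very top. I'll hold back some reads for random low-Q contigs and late merges, which can still be wrong.

Third, I'll end-sequence clones spread along each chosen contig, mask repeats and align to the reference. A clone counts if its ends map unambiguously, in consistent orientation, within about 280 kb, twice our mean insert. If we already had all the ends, I'd simply screen every contig.

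Fourth, I'll call a chimera when at least two clones land on one chromosome and at least two others on another. I must also look for distant clusters on the same chromosome. One stray clone only calls for removing it or correcting its marker assignment. Apparent duplicates that align to the same interval may just be this male's two haplotypes.

Fifth, I'll try rebuilding confirmed chimeras at 1e-60. Most may hold together, which won't clear them. Those I'll split by hand according to the anchors, checking that every piece maps to one region.

The threshold has little evidence behind it, and labs' results are mixed. I'll therefore sequence in two batches, compare confirmation rates in the high-Q and random sets after the first, and move the threshold or broaden the search for the second.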